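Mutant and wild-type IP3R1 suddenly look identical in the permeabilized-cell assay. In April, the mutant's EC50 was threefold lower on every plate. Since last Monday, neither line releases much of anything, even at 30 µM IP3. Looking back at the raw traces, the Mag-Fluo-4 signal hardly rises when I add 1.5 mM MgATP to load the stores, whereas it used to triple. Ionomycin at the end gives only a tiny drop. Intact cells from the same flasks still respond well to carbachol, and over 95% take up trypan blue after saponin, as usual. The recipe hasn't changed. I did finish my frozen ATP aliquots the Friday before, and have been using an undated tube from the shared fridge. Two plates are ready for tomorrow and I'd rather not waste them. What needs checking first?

Check the ATP first. Your stores aren't loading, and the failure began when you switched tubes. The tiny ionomycin drop fits empty stores, while the carbachol and trypan results show that the cells and permeabilization are fine. The fridge tube may be degraded, mislabeled, unneutralized or lacking magnesium. With nothing to release, the lines would look identical, so this doesn't undermine April's result.

Make fresh stock from powder today. Prepare 100 mM ATP, bring it to pH 7.0 with KOH, and freeze single-use aliquots. If it's the disodium salt, supply equimolar MgCl2 when you use it.

Before touching the plates, test a few wells of spare cells with fresh MgATP, the fridge ATP, no ATP, and fresh MgATP plus 1 µM thapsigargin. If fresh ATP restores the threefold rise and thapsigargin blocks it, confirm release with IP3 and go ahead tomorrow.

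If fresh ATP fails too, remake the cytosol-like medium, checking pH and that free calcium is around 200 nM, since too little starves SERCA. Next, try fresh saponin at your usual concentration and half of it, because trypan blue won't reveal ER damage, and then a new dye aliquot. If loading still isn't back, feed the plates and hold them a day if confluence allows, or use them for intact-cell carbachol curves.

Exclude all runs made with the fridge tube, and check the loading rise in a few wells before committing each future plate.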